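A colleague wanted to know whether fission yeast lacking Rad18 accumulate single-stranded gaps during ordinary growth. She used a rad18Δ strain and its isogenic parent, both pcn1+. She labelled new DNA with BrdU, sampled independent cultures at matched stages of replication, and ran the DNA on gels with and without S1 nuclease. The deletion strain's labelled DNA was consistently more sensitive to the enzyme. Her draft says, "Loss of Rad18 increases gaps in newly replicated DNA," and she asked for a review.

Her sentence can stand. Comparisons in this pathway go wrong when pcn1-K164R serves as a stand-in for unmodified PCNA. That allele behaves as a partly defective clamp. Deleting Rad18 does not reproduce its slow bulk replication, and deleting Rad18 or the SUMO ligase Pli1 does not reproduce its reduced DNA-bound Polε, so neither defect should be credited to lost modification.

Both of her strains make normal PCNA, however, and her claim concerns the gene she deleted. There is no substitution to confuse the reading. She should quantify the S1-dependent shift in fragment size against each undigested sample, compare the strains across cultures, and report the difference with its uncertainty.

Extra gaps also fit the subtle changes expected in rad18Δ, which include less loaded PCNA and a lag in late-replicating regions. Findings on these phenotypes differ among laboratories, so she should check that the shift holds in a second isolate, as she would for any deletion. Her design and analysis need no change.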